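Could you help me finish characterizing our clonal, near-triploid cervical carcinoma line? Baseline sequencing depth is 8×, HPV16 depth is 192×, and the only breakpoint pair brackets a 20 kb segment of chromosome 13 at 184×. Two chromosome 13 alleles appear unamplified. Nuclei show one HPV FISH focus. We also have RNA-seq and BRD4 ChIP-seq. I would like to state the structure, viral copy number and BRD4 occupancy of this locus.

First establish how many copies belong to that locus. Your data support an alternating virus-host array, but a virus-only, head-to-tail array could coexist with it. Such an array has only two host junctions, which 8× sequencing can miss, and interphase FISH can merge neighboring arrays or overlook faint ones. Steps 2 and 3 matter most.

1. Calculate the totals. Ploidy × viral depth / baseline depth gives 3 × 192 / 8 = 72 viral copies. The flank gives 69, or 67 after subtracting unamplified alleles. This near agreement does not exclude another array.

2. Run Southern blots with a viral probe. Look for episomes using an enzyme that does not cut HPV16. Then use one that cuts once. Head-to-tail repeats and episomes give 7.9 kb bands, while alternating repeats give junction bands predictable from your breakpoints. Measure f, the junction bands' share of the signal. Roughly 72 × f copies lie in alternating repeats.

3. Perform fiber-FISH on combed DNA, with viral and flanking probes in different colors and a DNA counterstain. Classify every virus-positive fiber, aiming for about a hundred. Keep those without flanking signal.

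4. Size the arrays. Count viral signals along alternating fibers. For continuous viral tracts, convert length using your calibration, typically 2 kb/µm, and divide by 7.9 kb. Use the highest counts because fibers break. Fiber proportions are not copy proportions, and long arrays may come from a minority of cells.

5. Compare the alternating count with 72 × f and the 67 flanking copies. Match passages, since copy numbers drift.

6. Read viral BRD4 enrichment as an average over all arrays. Silent copies dilute it, while crediting every read to chromosome 13 inflates that site's signal. Use junction-spanning fragments and flanking DNA for local evidence, and compare fusion transcripts with total E6/E7 RNA to see whether this site explains expression.

Fiber-FISH alone will not locate a second array. If you skip the structural checks, state that additional virus-only arrays remain possible.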